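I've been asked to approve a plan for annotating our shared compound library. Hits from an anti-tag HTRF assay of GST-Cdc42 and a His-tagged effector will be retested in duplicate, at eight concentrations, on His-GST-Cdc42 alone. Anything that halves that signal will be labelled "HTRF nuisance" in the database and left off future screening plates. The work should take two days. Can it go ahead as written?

The label makes a claim about the detection system, yet the test behind it contains a druggable protein. Whenever a supposed blank includes the target, a compound may register there simply by binding what it was meant to bind.

Could binding to Cdc42 really matter, with both tags on one chain? I can't argue it away from distances within a monomer. GST forms dimers, so some transfer may occur between molecules, and a ligand might disturb that. The mechanism is unsettled, but real GTPase binders can inhibit this sort of construct. We would be branding useful ligands as junk and hiding them from every later user.

So I'll send the plan back. A fall in signal without effector can't justify the label, and those compounds stay in the library as "unresolved" until tested on His-GST. We'll titrate His-GST-Cdc42 to the primary signal, and use His-GST at the same concentration with unchanged antibodies and buffer. Compounds that inhibit His-GST at roughly their primary potency get the nuisance flag. Those that inhibit the Cdc42 construct while leaving His-GST flat get "candidate binder", and go for thermophoresis against Cdc42 with the GST removed.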